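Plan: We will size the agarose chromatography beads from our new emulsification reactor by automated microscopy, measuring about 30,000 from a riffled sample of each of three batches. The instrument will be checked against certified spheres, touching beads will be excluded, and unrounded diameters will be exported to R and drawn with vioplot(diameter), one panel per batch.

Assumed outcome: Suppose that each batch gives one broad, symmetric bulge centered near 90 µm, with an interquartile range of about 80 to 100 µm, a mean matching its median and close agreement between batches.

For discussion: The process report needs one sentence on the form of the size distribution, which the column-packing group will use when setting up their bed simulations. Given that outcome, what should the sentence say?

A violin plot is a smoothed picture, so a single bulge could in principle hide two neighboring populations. Could two populations give our numbers? Equal groups near 80 and 100 µm, each with a standard deviation of 8 µm, would have two peaks, yet show almost exactly our quartiles and a mean matching the median in every batch. Everything therefore rests on the plot. Default vioplot can draw groups that far apart as one bulge even with 30,000 points, which has shown up in testing, though only on limited data, and isn't something a bandwidth formula would tell us. The packing group could then simulate one population when the reactor makes two.

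We should run Hartigan's dip test on each batch's unrounded diameters and look at a finely binned histogram, which takes minutes and needs no new measurements. Until then, we would write, "In all three batches, bead diameters by number were approximately symmetric about 90 µm, with an interquartile range of about 80 to 100 µm, and the number of modes has not yet been assessed." If both checks find nothing, the last clause can say that there was no evidence of multimodality.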